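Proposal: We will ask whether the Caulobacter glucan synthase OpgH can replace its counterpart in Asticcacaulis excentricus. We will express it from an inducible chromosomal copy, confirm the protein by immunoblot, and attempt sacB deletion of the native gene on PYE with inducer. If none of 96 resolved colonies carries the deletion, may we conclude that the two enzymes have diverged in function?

Review: Most readers will wonder whether the foreign protein is made at all, which your immunoblot covers.

My concern is that failure to build a strain is being treated as proof that it could not live. Cells with an altered stress defence can be lost during genetic manipulation under conditions that they would tolerate once established. Their absence then says little about the replacement gene.

Periplasmic glucans defend the envelope against dilute surroundings, and your entire procedure takes place in low-osmolarity PYE. You could therefore report divergence between enzymes that are interchangeable. In Caulobacter itself, even the species' own inducible opgH can fail to permit construction in PYE, probably for this osmotic reason. Those strains should be made in M2G with inducer, after which they grow normally in PYE with inducer. Whether Asticcacaulis behaves likewise needs checking.

Please replace the large screen with about 24 colonies from each of two media, PYE and M2G, having first established that the parent grows in the latter. Keep each branch in its own medium, with inducer, from transformation recovery to final patching. Include a control covered by an inducible Asticcacaulis gene. Missing deletants would suggest divergence only in a medium where that control yields them.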